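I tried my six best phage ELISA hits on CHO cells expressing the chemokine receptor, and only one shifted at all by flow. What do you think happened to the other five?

Most likely they bind something that intact cells don't display, which is common with GPCR panning. In order, I'd consider:

1. The epitope is intracellular, denatured or altered by sulfation or glycosylation. Staining permeabilised cells can reveal intracellular binders.
2. Phage avidity flattered weak binders. Titrate purified protein to 1 µM, or try Fc fusions.
3. They bind the tag, streptavidin or plastic. Repeat the ELISA with an unrelated, identically tagged protein.
4. If the receptor was purified with a ligand, even one later washed out, some may need it to bind cells. Stain with and without that exact ligand, keeping it saturating throughout.

Sequence all six and run that ELISA first. Then restain alongside parental CHO and a known receptor antibody, detaching with EDTA because trypsin can clip the N terminus. If the control antibody is dim too, fix expression before discarding anything. Otherwise, pursue your positive and add a round of panning on cells.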